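A test built around one form of a target can miss or misname the others. The stain IB4 marks round microglia in mixed rat brain cultures but can overlook branched ones, so cells that merely round up appear to have multiplied.

Likewise, standard DNA markers for livestock-associated Staphylococcus aureus CC398 recognise the lineage common in Europe and North America. A distinct Chinese animal lineage lacks them and is classed as human, suggesting transmission that need not have occurred.

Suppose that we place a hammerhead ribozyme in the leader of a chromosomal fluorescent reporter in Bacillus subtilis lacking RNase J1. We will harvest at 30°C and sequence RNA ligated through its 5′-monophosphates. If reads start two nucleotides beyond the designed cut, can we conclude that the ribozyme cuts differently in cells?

Here too, one feature decides what is seen, so a converted form may pass for the original. Hammerheads leave hydroxyl ends, which go undetected like branched microglia. Any ligatable derivative could then be assigned the wrong origin, like the Chinese isolates, and prompt a needless redesign.

In this strain, an unidentified activity removes two nucleotides from hydroxyl ends made by glmS and EndoA, leaving a monophosphate at the third nucleotide, +3. For a hammerhead this remains a suspicion, so test it.

1. Map 5′ ends by cDNA circularization, which should reveal +1 if cleavage is normal.
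2. Check that an inactive ribozyme loses both ends.
3. If both checks pass, retain the designed site and report +3 as probable trimming.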